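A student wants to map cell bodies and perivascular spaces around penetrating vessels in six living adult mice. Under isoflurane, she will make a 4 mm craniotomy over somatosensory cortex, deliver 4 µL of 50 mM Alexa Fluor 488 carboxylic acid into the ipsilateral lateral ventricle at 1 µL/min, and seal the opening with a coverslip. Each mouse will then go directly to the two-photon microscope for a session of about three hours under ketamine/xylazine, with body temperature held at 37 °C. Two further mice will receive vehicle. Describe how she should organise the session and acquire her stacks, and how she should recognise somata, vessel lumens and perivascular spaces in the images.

Let's start with where the dye goes. It is small and membrane-impermeant, so it spreads from CSF along perivascular routes into the interstitial fluid. We are imaging bright fluid around dark structures.

Could it clear before we finish? We inject 200 nmol, which, spread through roughly 100–150 µL of CSF and interstitial fluid, would exceed 1 mM. Cortex will receive an uneven share, but even a few tens of micromolar can give a useful signal. We would need to lose nearly all of it, and tissue clearance takes hours. We should expect changing brightness, with usable labelling throughout the session.

So we move each mouse promptly to the microscope, maintain temperature, monitor breathing and top up anaesthesia as needed. We first map the surface vessels and choose several penetrating ones, avoiding bleeding or damaged areas. Once the parenchyma is bright, roughly half an hour to an hour after injection, we take our priority stacks. Reasonable starting settings are 920 nm excitation, a high-NA immersion objective, 0.2–0.3 µm pixels and 1 µm steps through the upper 200 µm or so, going deeper if contrast allows. We increase power cautiously with depth, avoid saturating perivascular signal, and revisit a reference field every half hour to track brightness. Vehicle mice, imaged at matching settings, give us the autofluorescence floor.

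We can then map the structures in three dimensions. Somata are dark, rounded profiles, roughly 10–20 µm across for neurons and smaller for glia, that close off above and below within brighter neuropil. Lumens are also dark, because blood is essentially unlabelled, but continue as tubes traceable to surface vessels. Perivascular spaces are bright rings or crescents just outside the vessel wall, forming sleeves along it. Her single injection should support this mapping as planned.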